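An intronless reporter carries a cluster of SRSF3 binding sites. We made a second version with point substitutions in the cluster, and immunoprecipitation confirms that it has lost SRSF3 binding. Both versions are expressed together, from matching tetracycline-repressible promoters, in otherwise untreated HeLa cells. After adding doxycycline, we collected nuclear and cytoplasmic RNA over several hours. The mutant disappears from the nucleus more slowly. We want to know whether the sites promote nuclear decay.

Start with what sets the amount of nuclear RNA, N. It is made at rate s, degraded with rate constant d and exported with rate constant e, so its rate of change is s − (d + e)N.

The constant d reflects both the cell's decay capacity, M, and how readily the transcript engages that capacity, r. As a simple model, write d = Mr. A ratio of two decay constants then reports on the transcript only if M is equal on both sides.

That condition fails when SRSF3 is knocked down in HeLa cells, because the exosome adaptor NEXT, made of RBM7, ZCCHC8 and MTR4, falls too. Here nothing was depleted, and the two reporters share the same cells. M cancels, so the ordinary comparison is valid without a blot for NEXT.

1. Quantify each reporter with version-specific assays, normalize to a spike-in, and express both fractions per cell. Confirm clean separation with nuclear and cytoplasmic markers.

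2. Once transcription has stopped, s is zero and N(t) = N(0)exp(−kt), where k = d + e. Plot ln N against time and take the negative slope as k for each reporter.

3. Estimate export from the cytoplasmic amount, C, whose rate of change is eN − cC, where c is the cytoplasmic decay constant. Fit both compartments together. This step matters most, because SRSF3 supports export, and slower export alone would make the mutant linger in the nucleus.

4. Calculate d = k − e for each version in independent replicates. If the fit constrains e poorly, report only slower nuclear clearance.

5. Divide the mutant's d by the wild type's d, and give a confidence interval. Under the model, this equals the ratio of their r values.

A ratio clearly below one supports the straightforward conclusion that these sites promote the reporter's nuclear decay.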